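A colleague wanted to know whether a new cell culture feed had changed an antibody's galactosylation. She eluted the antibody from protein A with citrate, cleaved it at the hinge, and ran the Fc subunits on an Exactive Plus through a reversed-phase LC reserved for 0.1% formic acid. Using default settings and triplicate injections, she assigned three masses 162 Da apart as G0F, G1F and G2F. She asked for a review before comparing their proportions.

Trifluoroacetic acid in an eluent can stay bound to protein ions, adding 113.993 Da per molecule and mimicking further glycoforms. Clearing it on an Exactive can require low-energy All Ion Fragmentation, since in-source activation may fail. Her preparation used citrate and her LC uses formic acid, however, so those adducts have no source. The observed spacing fits successive galactose additions, and her settings can stand. She should divide each glycoform's intensity by their sum and compare the feeds as planned, listing the compositions as assignments by mass.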